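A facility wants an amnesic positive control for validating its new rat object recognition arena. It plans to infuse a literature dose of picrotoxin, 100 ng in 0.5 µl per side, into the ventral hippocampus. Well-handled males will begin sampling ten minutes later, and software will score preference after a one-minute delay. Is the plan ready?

A positive control must produce the expected result for the intended reason. An intervention with broad effects can lower a score by several routes, and a dose tolerated elsewhere does not guarantee which one operates. Here, rats too disturbed to inspect the objects might lose their preference, and the arena would be certified as detecting amnesia on doubtful grounds.

Ventral picrotoxin can cause seizure-related signs in most rats and reduce sample exploration at both 100 ng and the "subconvulsive" 150 ng, with no aversive stress. Though not proven causes, these would be leading explanations for the deficit.

Because experience differs among laboratories, the plan needs a local pilot. Watch continuously, especially 5–30 minutes after infusion, for wet dog shakes, twitching and convulsions, and lower the dose if they appear. Compare sampling with saline. Also pilot counterbalanced dorsal muscimol as an alternative control, since inactivation there can impair recognition even at one minute.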